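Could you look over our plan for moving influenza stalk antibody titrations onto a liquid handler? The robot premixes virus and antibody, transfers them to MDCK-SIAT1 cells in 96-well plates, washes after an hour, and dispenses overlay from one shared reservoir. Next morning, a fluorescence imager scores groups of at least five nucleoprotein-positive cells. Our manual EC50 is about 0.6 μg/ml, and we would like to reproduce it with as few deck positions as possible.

Replace the shared reservoir with a deep-well block of overlay containing the antibody dilutions. Your imager scores infections only once they have spread, and stalk antibody present after entry can hold them below five cells. With plain overlay you lose that effect, and the EC50 could rise by around an order of magnitude. The premixing plate is the position you can probably spare.

Program one hour of adsorption at 37°C, then exchange the inoculum for 0.5% Avicel carrying eight threefold dilutions, from 30 to 0.014 μg/ml final. Choose an inoculum that leaves foci well separated, stain at 16 to 20 hours, and lock the imager's size gate. Fit 100 × (1 − treated count / untreated count) against log concentration.

Support for dropping the premix is limited to one antibody and cell line, so commission the script with triplicates receiving antibody throughout, only in the overlay, or only before the wash. Take that last series to about 60 μg/ml. Retire the premix if the first two EC50s agree within replicate scatter.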